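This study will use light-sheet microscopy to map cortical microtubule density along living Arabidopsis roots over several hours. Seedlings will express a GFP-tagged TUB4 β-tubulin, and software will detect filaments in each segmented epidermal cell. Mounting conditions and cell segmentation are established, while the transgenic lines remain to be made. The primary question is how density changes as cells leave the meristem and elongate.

The primary analysis will use GFP-TUB4 carrying the Thr166-to-alanine substitution, which strongly promotes incorporation into root microtubules. The wild-type fusion labels shoots but remains cytosolic in roots, and neither optical sectioning nor software can recover unlabelled filaments. Expression from 35S is excluded because it impairs growth and survival.

The construct will comprise about 1.5 kb of TUB4 promoter, N-terminal GFP and full-length TUB4 T166A, numbered from tubulin's first methionine. Approximately ten independent lines will be assessed in each root zone for resolved filaments and low background, with a wild-type fusion as reference.

Density will equal N/L, where N is the number of filaments crossing a cell transect of length L. Detected peaks will be validated against antibody staining in each zone, so that poor incorporation is not scored as low density.

Since normal growth is supported only qualitatively, included lines must match untransformed plants in elongation, skewing and cell-file twisting. No conclusions about catastrophe, shrinkage, NEK6 or tubulin phosphorylation will rest on this reporter alone.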